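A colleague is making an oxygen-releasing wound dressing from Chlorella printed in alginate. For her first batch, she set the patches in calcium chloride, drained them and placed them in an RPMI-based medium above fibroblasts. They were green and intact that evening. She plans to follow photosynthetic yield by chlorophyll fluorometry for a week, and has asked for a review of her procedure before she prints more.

The direct transfer deserves a test. Printed Scenedesmus can die days after going from strontium crosslinker into RPMI-based medium, so a green first evening proves little. Five minutes submerged in TRIS-phosphate algal medium, immediately after crosslinking, prevents that loss, whereas rinsing barely helps. Whether this carries over to Chlorella or calcium is unknown. She should split her next batch between direct transfer, a five-minute soak before transfer, and algal medium throughout, then compare yields on days one, four and seven. If the soaked patches outperform the directly transferred ones, she should adopt the step.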